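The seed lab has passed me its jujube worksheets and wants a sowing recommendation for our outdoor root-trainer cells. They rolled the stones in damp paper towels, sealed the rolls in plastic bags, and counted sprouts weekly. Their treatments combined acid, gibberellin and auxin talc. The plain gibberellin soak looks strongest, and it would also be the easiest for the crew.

Each count comes from a stone lying constantly wet beside whatever was applied to it, because nothing drains from a bagged towel. Our cells are flushed at every watering and then partly dry. I can imagine gibberellin washing away before it passes through an intact stone, and talc that molds in a towel causing no trouble outside. So the easy soak could fail while a combination the lab ranked poorly succeeds. The mechanism is conjecture and the evidence comes from another species, which means I have to check in our cells.

I will sow roughly 70 stones per group, covering no treatment, each agent alone, acid followed by gibberellin, and the whole sequence. That sequence is acid for a time calibrated on jujube, neutralizing, washing, drying, soaking, drying again, and finally talc, so the soak cannot rinse it off.

With normal soil and watering, I will follow live seedlings per stone sown for at least two months, since emergence can lag weeks behind towel germination. My binomial model will include treatment, setting and their interaction. Only the cell results can justify dropping a step.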